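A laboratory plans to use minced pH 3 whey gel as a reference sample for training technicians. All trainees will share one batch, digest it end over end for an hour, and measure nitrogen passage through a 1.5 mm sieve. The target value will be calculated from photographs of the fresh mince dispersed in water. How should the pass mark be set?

Variation between batches is no obstacle, because everyone shares one. The target, though, comes from particles that have been pulled apart. Materials that cohere present larger obstacles to a mesh than their constituent pieces suggest, so a standard based on those pieces can be biased.

Here the calculated passage is likely to be too high. A careful trainee could fail, while one who washes material through could pass.

Whey mince set at pH 3 is sticky, and probably reaches the sieve in clumps that gentle rotation leaves intact. Postpone the pass mark until a pilot has tested this. At one hour, photograph a spare digest in its own fluid, untouched except for gentle pouring, and measure clumps as single objects before dispersing them. Sieve matching tubes with a fixed, minimal rinse. Retained material that disperses into fragments below 1.5 mm would point to clumping. Base the mark on measured passage and its scatter, and use the undisturbed images to interpret it.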